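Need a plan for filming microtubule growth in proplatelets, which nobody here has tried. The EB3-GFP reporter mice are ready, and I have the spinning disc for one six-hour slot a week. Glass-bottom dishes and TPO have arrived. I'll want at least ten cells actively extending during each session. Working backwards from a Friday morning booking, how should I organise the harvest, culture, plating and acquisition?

I'd harvest E13.5 fetal livers on Monday, enrich on Thursday and film on Friday, because fetal megakaryocytes make proplatelets most reliably. Pair mice on the Monday evening two weeks before harvest and check plugs on Tuesday. Adult marrow avoids timed matings but gives fewer extending cells, so if you use it, start lineage-depleted cultures around Sunday and plate extra dishes.

On Monday, dissociate the livers and culture in DMEM with 10% FBS, antibiotics and 50 ng/ml TPO. On Thursday, coat the dishes with 100 µg/ml fibrinogen, which helps hold extensions in focus. That afternoon, settle the cells through a 1.5%/3% BSA gradient for 30 to 40 minutes. Gently wash the bottom fraction and plate it with TPO in warm phenol red-free medium, using four dishes at roughly 5,000 to 10,000 cells each. Leave serum out of two, which can get more cells extending within 24 hours, apparently by holding them in G1, when proplatelets form. Starvation also gives more, smaller tips, so film both conditions and analyse them separately. Stagger enrichment between midday and evening initially to bracket the peak.

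On Friday, have the chamber already stable at 37°C with 5% CO2, and carry the dishes over warm and level, since cooling depolymerises microtubules. Spend the first 45 minutes marking 20 to 30 candidates in transmitted light, then revisit them to see which are lengthening.

Use a 60x or 100x oil objective with focus lock. Start with one plane, 100 to 300 ms exposures and a frame every 1 to 2 seconds for 2 to 3 minutes, at the lowest power that shows comets. Take transmitted light images before and afterwards to document extension. Allowing 15 minutes per cell gives you around 15 cells with time spare. If comets slow or tips retract, reduce the light. If extensions drift, try medium thickened with methylcellulose.

Before using a booking, run one culture on an ordinary microscope, scoring proplatelets from Thursday evening to Saturday, and shift the harvest if the peak misses Friday morning. Serum withdrawal doesn't help in every lab, so compare viability and numbers of extending cells in both media. Confirm then that your reporter is visible in megakaryocytes.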